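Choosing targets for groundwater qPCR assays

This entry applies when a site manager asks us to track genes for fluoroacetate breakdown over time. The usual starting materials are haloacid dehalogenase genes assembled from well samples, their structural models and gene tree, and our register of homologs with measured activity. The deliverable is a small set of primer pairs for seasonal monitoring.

1. Establish which genes encode defluorinators before designing primers. Do not select by clade or simulated halide-pocket compactness, because both mix defluorinators with enzymes that only dechlorinate.
2. Make a structure-aware protein alignment of site sequences and registered positives and negatives. Leave the ends intact, because specificity depends partly on residues beyond the active site, especially the C-terminus.
3. Remove invariant columns, which carry no information, and one-hot encode the remainder. Train a 1,000-tree random forest on the assayed proteins, tuning it by cross-validation.
4. Test on withheld sequence clusters, since near-duplicates flatter accuracy. Compare with simply copying the nearest assayed homolog's label. If both perform poorly, choose for diversity.
5. Otherwise, express varied candidates scoring above about 0.8 and a few below. The approach has limited validation, and the lower scorers help reveal what it misses.
6. Assay fluoroacetate and chloroacetate in parallel, so that dead protein is not mistaken for a dechlorination-only enzyme. Verify hits using purified protein and ion chromatography.
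7. Design primers specific to the verified genes, because clade-wide primers may also count nondefluorinating relatives.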